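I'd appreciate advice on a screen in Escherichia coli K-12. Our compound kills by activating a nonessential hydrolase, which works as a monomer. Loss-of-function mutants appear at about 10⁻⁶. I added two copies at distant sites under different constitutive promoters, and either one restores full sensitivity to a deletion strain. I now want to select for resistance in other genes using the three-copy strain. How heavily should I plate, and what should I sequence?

Plate heavily and use the ordinary calculation. Extra copies can fail to mask resistance when a drug activates an oligomer, because faulty subunits from one copy trap normal subunits in inactive complexes. Your hydrolase acts as a monomer, so there are no mixed complexes to spoil. Each added copy also confers full sensitivity by itself, so losing the native gene will not protect the cell.

Three independent losses have a nominal frequency of (10⁻⁶)³, or 10⁻¹⁸. Recombination between copies can raise that figure, but the familiar mutants should still become very rare.

Grow several independent cultures and spread about 10¹⁰ cells in total, over enough plates that the compound still clears the background. Include the parent at about 10⁸ cells per plate, where you expect roughly 100 colonies, to confirm that the selection works.

Restreak survivors on compound, measure their minimal inhibitory concentrations, and send confirmed isolates for genome sequencing along with the starting strain. Prioritize genes hit in separate cultures. Rebuild those mutations in a clean background, remembering that altered uptake or efflux can also give resistance.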